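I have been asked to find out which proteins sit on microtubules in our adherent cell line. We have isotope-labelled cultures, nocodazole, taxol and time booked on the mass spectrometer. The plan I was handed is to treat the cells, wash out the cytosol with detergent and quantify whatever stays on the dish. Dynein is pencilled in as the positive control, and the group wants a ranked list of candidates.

What will actually be on that dish? Microtubules will stay, but so will nuclei and other insoluble structures, and these can collect proteins while the drug acts. Each change I measure is therefore the gain on other structures minus the loss from microtubules.

That rules out dynein as my control, whether for microtubule loss or for loading. As tubulin falls, I should expect dynein, dynactin, BICD2 and LIS1 to rise, apparently because they move to the nuclear envelope and withstand extraction there. Waiting for dynein to fall could make me discard a good experiment.

Here is my revised plan.

1. I will titrate nocodazole by tubulin staining, beginning at 6 µM for an hour and accepting a few stable survivors. Vehicle and taxol (6 µM, 30 minutes) will run alongside.
2. I will extract at 4°C for five minutes in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA and 30% glycerol, with 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. The residue goes into 8 M urea.
3. I will check that tubulin and either EML4 or MAP4 drop.
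4. I will mix labelled residues equally, compute normalised log2(drug/vehicle) across replicates and rank by nocodazole depletion. Testing sliding windows of ten for microtubule annotation, I will cut where enrichment is absent for ten windows running.
5. I will treat losses as candidate binders and gains as possible relocation, particularly when partners rise together. Taxol enrichment stays optional, since taxol displaces MAP4 and EB3.
6. I will image candidates with and without nocodazole, before and after extraction, looking first at the nuclear rim for anything that rose.

I cannot call flat or rising proteins non-binders, since weak binders wash away and gains can hide losses. The fractionation evidence comes from one human line, and the partners' movement is partly inferred, so I will measure the rise in our cells by western blot.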